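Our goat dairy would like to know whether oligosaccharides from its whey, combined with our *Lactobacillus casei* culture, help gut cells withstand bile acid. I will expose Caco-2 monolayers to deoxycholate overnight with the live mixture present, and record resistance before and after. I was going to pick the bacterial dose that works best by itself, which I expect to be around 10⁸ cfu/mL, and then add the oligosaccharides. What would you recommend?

Choose the dose with the oligosaccharides already present, because a mixture's optimum can lie far below that of its bacteria. In toxin A assays on T84 cells, *L. rhamnosus* alone does best near 10⁷ cfu/mL. With bovine milk oligosaccharides it does best at 10⁵, and above 10⁷ the protection is lost. Your culture, goat fraction and bile challenge may behave differently, so they need their own series.

Start wells at 10⁴, 10⁵, 10⁶, 10⁷ and 10⁸ cfu/mL, with and without the fraction, and challenge them all. Use antibiotic-free medium and let the bacteria touch the cells. Add deoxycholate-only and oligosaccharide-only controls, plus a positive reference. MRS broth at 20% is worth trying for that, although it needs verifying against bile acid. Check carried-over broth as well.

Compare final resistance as a percentage of baseline. Neither good readings without deoxycholate nor acidic medium should decide the dose.

Should a smaller inoculum protect better, repeat it and adopt it. Should 10⁸ match it, keep 10⁸. If only the reference protects, revisit the oligosaccharide dose or the pairing.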